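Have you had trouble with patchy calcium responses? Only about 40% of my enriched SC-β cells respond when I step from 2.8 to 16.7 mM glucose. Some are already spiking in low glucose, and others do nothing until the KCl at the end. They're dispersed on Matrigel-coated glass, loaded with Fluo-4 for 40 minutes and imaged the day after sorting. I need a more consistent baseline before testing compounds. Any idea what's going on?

My best bet is that the cells haven't recovered from sorting and have lost the coupling that normally evens out their behavior. Neighbors restrain excitable β cells in low glucose and recruit sluggish ones in high glucose, so 40% isn't surprising for dispersed SC-β cells. Reaggregate them at about 1,000 cells per cluster, allow three to five days, and attach them to thin Matrigel overnight. If you need a monolayer, plate densely and allow similar recovery.

The next suspect is the preincubation, especially if your medium is high in glucose. Move them to about 5.5 mM overnight, then give them an hour in 2.8 mM KRB with 0.1% BSA, including loading time. Image at 37°C, recording ten minutes of baseline and at least twenty of high glucose to catch slow responders. A low-to-low buffer switch will reveal responses caused by the addition itself.

Dye overload and illumination can also blunt responses or provoke activity. Try 2 µM Fluo-4 for 30 minutes, with 20 minutes for de-esterification, and use minimal light at one frame every two to three seconds.

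Some of the variation will be identity and maturity. Immature β cells can fire in low glucose or respond poorly to a rise, and contaminating enterochromaffin-like cells respond to KCl too. Gridded dishes let you stain the same fields afterward for C-peptide, NKX6.1 and SLC18A1 and match identity to each trace. If you enrich by CD26 depletion and CD49a capture, δ cells can come along and may also fire in low glucose. That carryover varies between labs, so check by including somatostatin, in place of NKX6.1 if channels are short.

To separate these, split one sort into next-day singles, day-four singles and day-four reaggregates, all with the revised preincubation and loading. Improvement in both later groups points to recovery, while improvement only in aggregates points to cell contact. If all remain poor, check glucose-stimulated secretion in the unsorted clusters and, if that is also weak, allow another week or two of maturation. For compound testing, use each cluster as its own baseline, include vehicle controls, and set inclusion criteria before dosing.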